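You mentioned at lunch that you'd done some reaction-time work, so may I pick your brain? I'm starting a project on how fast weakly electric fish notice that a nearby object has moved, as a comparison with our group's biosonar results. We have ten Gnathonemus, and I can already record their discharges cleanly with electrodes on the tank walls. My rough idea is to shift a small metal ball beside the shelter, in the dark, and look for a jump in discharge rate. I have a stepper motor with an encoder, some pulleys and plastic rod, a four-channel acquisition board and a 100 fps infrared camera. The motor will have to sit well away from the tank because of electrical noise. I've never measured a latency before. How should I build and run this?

Your plan should work, as Gnathonemus gives a clear burst of discharges to novelty. The main thing is to time the ball itself, because slack in a long linkage makes the encoder lead it.

- Mount a ball of 1 to 2 cm on stiff plastic rod, 2 to 3 cm from the fish beside a mesh shelter. Drive it with a pushrod or taut braided line, supported separately from the tank. Start with 1 cm in 30 to 50 ms.
- Record discharges, the encoder, an optical sensor on the ball's rod and the pulse to an infrared sync LED on the same board, ideally at 50 kHz per channel. Use video to check fish position and ball wobble.
- Try 20 to 30 trials per fish daily, at random gaps of one to three minutes, lengthening these if responses fade. Keep temperature and conductivity steady.
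- Interleave no-movement, motor-only and rod-only trials. A ball of tank-water agar, nearly invisible electrically, controls for water movement.

Take latency as the time from ball onset to the end of the first unusually short interval, with a threshold giving 5% false alarms in no-movement trials. If single trials are noisy, compare pooled rates with controls for each fish.

Also measure from the first discharge after onset, since the fish only samples when it discharges, and that wait can exceed 100 ms. Pilot on two fish, then fix your settings.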